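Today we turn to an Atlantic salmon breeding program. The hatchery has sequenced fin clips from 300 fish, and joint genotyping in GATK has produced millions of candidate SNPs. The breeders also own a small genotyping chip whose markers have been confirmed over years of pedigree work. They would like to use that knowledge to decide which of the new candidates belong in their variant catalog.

You might hand the whole chip list to variant quality score recalibration. But what does the model actually see? It sees the annotations your own reads produced at those positions. A real SNP in a duplicated region can have dreadful mapping quality, and you have just presented it as a good example.

Now request 99.9% sensitivity. You are allowing the software to lose only one truth site in a thousand. If several percent look dreadful, the cutoff must sink to accommodate them, and artifacts everywhere pass too. Extra clean training sites cannot release you from that demand.

So pull the chip positions out of your raw calls and inspect their annotation distributions. Drop each marker with quality by depth below 2, Fisher strand above 60, mapping quality below 40 or strand odds ratio above 3. Use what remains for both training and truth, and recalibrate the entire raw callset.

The evidence is indirect and may not carry over to fish. Check that your retained SNPs recover the population clusters seen in deeply sequenced animals.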